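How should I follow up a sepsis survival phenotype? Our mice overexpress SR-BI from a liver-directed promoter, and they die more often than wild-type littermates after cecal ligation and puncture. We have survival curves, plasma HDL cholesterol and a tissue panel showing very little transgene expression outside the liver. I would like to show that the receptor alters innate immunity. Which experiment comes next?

Best answer: Test for adrenal insufficiency first. Mouse adrenals stock cholesterol from HDL, and hepatic SR-BI overexpression can leave them almost empty at rest, probably by diverting that supply. Your expression panel cannot exclude this, and the resulting corticosterone shortfall can look like an immune defect.

Measure Oil Red O droplet area as a percentage of adrenal cortex at baseline and 24 hours after surgery. Compare septic corticosterone between genotypes, since even an inadequate response rises above baseline.

Then repeat the survival experiment with steroid and vehicle arms in both genotypes. Immediately after surgery, give 1.6 mg/kg 6α-methylprednisolone plus 40 µg/kg fludrocortisone acetate subcutaneously, in 20 mL/kg saline with 3% dimethyl sulfoxide. Follow with half doses daily for four days.

Compare each steroid arm with its own genotype's vehicle arm, because harm to wild-type mice can also close the gap. Rescue alongside low lipid and corticosterone suggests an adrenal contribution, while no rescue points elsewhere. The evidence is limited to males with early, antibiotic-treated sepsis, so verify it in your line.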